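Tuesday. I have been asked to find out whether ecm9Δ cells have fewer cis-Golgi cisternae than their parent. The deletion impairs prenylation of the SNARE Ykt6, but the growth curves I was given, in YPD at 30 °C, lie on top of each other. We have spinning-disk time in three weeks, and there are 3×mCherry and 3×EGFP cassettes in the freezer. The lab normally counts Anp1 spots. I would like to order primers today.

Those growth curves don't tell me a tag is safe. Anp1 and Mnn9 help build the wall, and tagging either in ecm9Δ may yield no strain, probably by weakening already strained mannosylation. Both are also depleted from this mutant's Golgi, so even with a small tag I could score intact cisternae as missing.

I need something outside that pathway. I'll order primers for C-terminal Yol107w-3×EGFP, which both backgrounds tolerate. Its cis specificity is unsettled, so before counting I'll check it against Anp1 in the parent and compare total and punctate fluorescence in both strains.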